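A rapid test strip is supposed to trap a target at a line and make it visible with gold-labelled antibody. If one antibody does both jobs, adding more of the labelled form can fade the line. It reaches the target first and probably leaves too few sites for trapping.

Now picture a bacterium signalling across agar to a fungus, which responds by making pigment. Grow more fungus and you see less colour, possibly because the signal is spread among more cells. In both, we have increased demand while supply stood still.

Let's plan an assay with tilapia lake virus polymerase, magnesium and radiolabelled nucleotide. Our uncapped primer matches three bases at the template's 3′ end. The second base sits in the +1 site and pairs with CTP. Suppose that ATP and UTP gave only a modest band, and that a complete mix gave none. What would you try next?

You might reach for more nucleotide or a fourth matching base. But look at the pattern: we complete the recipe and get less. That should make you ask whether the addition occupies something that another component requires, since a feeble binder can manage alone and still lose in company.

Our equivalent of the antibody sites, or the bacterial signal, is +1. The enzyme holds base 3 aside, leaving our primer awkwardly placed, and CTP probably beats it to that site. More nucleotide wouldn't address this, and we might end up blaming the protein.

We can thin out a fungus, but we must have CTP to finish the RNA. So take one base off the primer's 3′ end. Where the enzyme holds the template matters more than duplex stability, and two matches finish opposite +1. Don't wait for unprimed RNA as proof of competition, because this enzyme makes none that is detectable. Run both primers with ATP and UTP, then with CTP added, then with all four. The shorter one should keep working throughout.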